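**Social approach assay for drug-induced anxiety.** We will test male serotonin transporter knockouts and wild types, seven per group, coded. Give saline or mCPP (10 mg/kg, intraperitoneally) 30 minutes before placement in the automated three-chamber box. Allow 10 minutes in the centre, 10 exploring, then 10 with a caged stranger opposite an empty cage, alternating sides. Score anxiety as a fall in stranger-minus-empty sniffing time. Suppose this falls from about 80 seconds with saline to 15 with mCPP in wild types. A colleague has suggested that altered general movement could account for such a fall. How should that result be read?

The three-chamber score is a difference between two sniffing times, so it depends both on which cage a mouse prefers and on how much it explores. A mouse that sniffs the stranger for 120 seconds and the empty cage for 40 scores 80. If it becomes sluggish and the times fall to 22 and 7, it scores 15, although about three quarters of its sniffing still goes to the stranger.

Reduced movement is a likely explanation here. mCPP suppresses locomotion through 5-HT2C receptors, and 10 mg/kg is a high dose, well above the roughly 1 mg/kg often used to probe anxiety. The social phase comes 50 to 60 minutes after injection, when that suppression may well persist. Coding and alternating sides cannot correct for it, and saline controls do not share it.

The fall therefore cannot be read as anxiety. We should extract distance travelled, immobility and chamber entries from the exploration phase, before the stranger appears, and compare total sniffing and the stranger's share of it. Less movement with an unchanged share would point to general suppression, whereas normal movement with a reduced share would support social avoidance. If the mice barely sniff, the share will itself be unreliable.

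We should then pilot about 0.3 to 3 mg/kg and repeat at a dose that spares movement in both genotypes, since knockouts tend to be less active and may differ in drug sensitivity.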